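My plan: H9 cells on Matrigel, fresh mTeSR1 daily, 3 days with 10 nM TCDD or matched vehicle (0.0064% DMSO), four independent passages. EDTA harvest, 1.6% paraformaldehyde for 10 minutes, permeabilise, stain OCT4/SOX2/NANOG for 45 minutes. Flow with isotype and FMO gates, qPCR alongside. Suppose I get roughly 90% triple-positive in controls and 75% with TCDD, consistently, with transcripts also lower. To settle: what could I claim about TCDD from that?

My first thought is the solvent, since DMSO can lower pluripotency markers and encourage differentiation. Those effects generally involve a few tenths of a percent to 2%, though, and 0.0064% is about sixteen times below even the customary 0.1% vehicle. It is also in both arms, so it would need a strong interaction with TCDD to generate the difference. With controls at a healthy 90% triple-positive, I can set that aside.

Next I wonder whether the drop could come from staining or harvesting. A triple-positive gate is sensitive to its dimmest marker, often NANOG, so a modest intensity shift could move many cells across the boundary. But a staining artefact would have to follow treatment through four passages, and it wouldn't lower the transcripts too. I'd look at the individual histograms mainly to learn whether all the cells dim slightly or a distinct negative population appears.

Could TCDD instead be killing pluripotent cells and enriching those already differentiated? Going from 90% to 75% changes the ratio of positive to other cells from nine to one to three to one. Selection alone would therefore require roughly two-thirds fewer positive cells, with the others unaffected. That should be obvious in colony size and harvest yield, and 10 nM TCDD is not usually acutely cytotoxic in culture, so I think it unlikely.

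I would claim that three days of 10 nM TCDD reduces pluripotency marker expression in H9 cells under self-renewing conditions, lowering the OCT4/SOX2/NANOG triple-positive fraction by about 15 percentage points relative to vehicle, with a matching fall in transcripts. That is consistent with partly impaired maintenance of the undifferentiated state. Claims about lost developmental potential, a particular lineage or dependence on the aryl hydrocarbon receptor would need their own experiments, but the marker result stands as designed.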